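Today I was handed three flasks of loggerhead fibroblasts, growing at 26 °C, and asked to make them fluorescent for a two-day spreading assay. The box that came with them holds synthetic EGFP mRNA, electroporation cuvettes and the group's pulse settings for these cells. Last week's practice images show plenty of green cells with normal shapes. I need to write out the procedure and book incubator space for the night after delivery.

My first thought is to let them recover at their normal temperature. Is there any reason to do otherwise?

There would be if I were using a mammalian retroviral vector. Those deliver poorly to turtle cells at 26 °C, probably because enzymes such as integrase need more warmth. In that case I would book 12–20 hours at 37 °C for the infection and move the cells back afterwards.

But the box contains mRNA. The pulse gets it across the membrane, and the turtle's own ribosomes translate it in the cytoplasm. Nothing has to be reverse transcribed or integrated, so there is no vector enzyme whose temperature needs I must meet. The practice images also show that expression is adequate for the job.

I will harvest the cells, electroporate with the group's settings, plate them in complete medium and keep them at 26 °C throughout. One sample will be pulsed without mRNA to show background fluorescence. The next morning I will check attachment and brightness, then begin the assay. I am booking the usual incubator.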